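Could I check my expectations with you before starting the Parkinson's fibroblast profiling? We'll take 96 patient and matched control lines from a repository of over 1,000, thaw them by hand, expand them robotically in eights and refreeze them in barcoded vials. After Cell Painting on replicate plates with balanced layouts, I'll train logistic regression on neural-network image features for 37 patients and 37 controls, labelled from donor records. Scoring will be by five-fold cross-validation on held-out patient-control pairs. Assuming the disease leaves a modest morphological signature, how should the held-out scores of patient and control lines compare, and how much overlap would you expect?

Your labels pass through banking and a manual thaw before barcoding, so I'd first consider misidentified lines. Only swaps across diagnoses corrupt the disease label, and random ones shrink separation. If 3% of labels were wrong, about two of your 74 lines, an AUC of 0.75 would measure roughly 0.735, with a little further loss from training. Halving its margin over chance through scoring errors would take about a quarter being wrong, which is implausible for routine handling. Genotyping against donor material could confirm identity, but I wouldn't change the forecast for this.

I'd also ask what else differs between patients and controls. Balanced layouts largely cancel plate and position effects, and holding out whole pairs prevents the model from profiting by recognising donors. Neither cancels biopsy source, passage or expansion history if those track diagnosis. Nothing you describe suggests that they do, and keeping each pair in the same expansion group of eight would make that handling common to both.

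Given a modest signature, expect patients to score higher on average, with broad overlap. As a rough illustration, a shift of 0.5 to 1 standard deviation gives an AUC of 0.64 to 0.76 and about 80% to 60% overlap between the distributions. The patient would outscore the control in roughly 24 to 28 of your 37 pairs, with some controls looking distinctly patient-like. Average scores per line, and expect individual folds, with only seven or eight pairs each, to vary by 0.1 or more in AUC.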